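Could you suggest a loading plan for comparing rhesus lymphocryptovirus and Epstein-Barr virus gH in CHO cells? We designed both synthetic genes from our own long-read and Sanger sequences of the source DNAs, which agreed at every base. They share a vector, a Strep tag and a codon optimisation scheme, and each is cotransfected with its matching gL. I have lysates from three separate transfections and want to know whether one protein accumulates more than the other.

Load equal total protein and run an ordinary quantitative Western blot.

Comparisons like this can mislead when a synthetic gene inherits a mistake from an unconfirmed database entry. The RefSeq version of rhesus gH has a probable assembly error near residue 614 that keeps the frame open, removes a cysteine and severely reduces expression. Your designs, however, came from source DNA read by two methods in complete agreement. That cause is absent, and you have nothing to resequence or rebuild.

1. Measure each lysate with a protein assay that tolerates your detergent, and bring all samples to the same concentration.
2. Prepare them identically in reducing sample buffer. Start with 20, 10, 5 and 2.5 µg of each, so that some lanes are likely to fall within the linear range.
3. Put both species from a given transfection on the same gel. Include untransfected CHO lysate to identify background bands.
4. After transfer, image a total protein stain. Probe for the shared Strep tag, since an antibody raised against one gH may bind the other less well.
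5. Choose an unsaturated exposure, subtract local background and use lanes in which halving the load roughly halves the signal.
6. Divide each gH signal by the total protein signal in its lane. Calculate the rhesus to EBV ratio for each transfection, and report all three ratios with their geometric mean.

The bands may be similar, but close relatives need not express equally. If one is consistently weaker, make the routine checks of transfection efficiency, gL expression and material left in the insoluble pellet. If those are comparable, report a real difference in accumulation between the two constructs under your conditions.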